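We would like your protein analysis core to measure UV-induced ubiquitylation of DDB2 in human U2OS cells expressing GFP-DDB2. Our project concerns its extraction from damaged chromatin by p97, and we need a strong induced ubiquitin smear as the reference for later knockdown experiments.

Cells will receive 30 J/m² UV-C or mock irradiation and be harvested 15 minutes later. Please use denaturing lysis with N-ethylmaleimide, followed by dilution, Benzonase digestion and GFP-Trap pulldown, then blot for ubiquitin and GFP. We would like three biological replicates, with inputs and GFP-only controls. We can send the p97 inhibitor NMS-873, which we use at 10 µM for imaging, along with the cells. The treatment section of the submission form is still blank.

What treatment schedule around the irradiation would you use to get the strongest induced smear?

Blocking p97 could preserve ubiquitylated DDB2, but what would it do to the ubiquitin needed to modify DDB2 in the first place? The UV response is a burst that draws on the free pool within minutes. NMS-873 given beforehand traps conjugates throughout the cell, so it could drain that pool and weaken the smear. Retention in your imaging would not settle this, because poorly ubiquitylated DDB2 would also linger at damage. Results differ between labs, so this is a risk to check in your cells.

On the form, I would specify no inhibitor, 30 J/m² UV-C or mock irradiation, and denaturing lysis after 15 minutes in warm medium. The early harvest and N-ethylmaleimide should preserve the chains, and I would omit MG132 because it drains the same pool.

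In the first replicate, I would add one mock and UV pair pretreated with 10 µM NMS-873, with matched DMSO in the reference dishes. Compare the UV-induced rise in ubiquitin per recovered GFP-DDB2, and adopt the drug only if it clearly beats vehicle.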